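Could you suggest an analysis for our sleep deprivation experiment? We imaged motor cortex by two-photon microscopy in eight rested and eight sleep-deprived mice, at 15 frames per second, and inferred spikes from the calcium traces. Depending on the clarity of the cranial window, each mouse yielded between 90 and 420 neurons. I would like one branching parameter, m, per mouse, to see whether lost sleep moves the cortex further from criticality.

Imaging sums spikes from a fixed subset of neurons into slow frames. This can make multistep regression underestimate m, so using every neuron lets cloudy windows mimic distance from criticality.

For each mouse, draw many random subsets at several sizes. Regress summed activity A(t+k) on A(t), fit the slopes to b·m^k, and plot m against count. Blind to treatment, choose one count where the curves level off, provisionally 125 or more, though that figure comes from one model. Exclude and report mice below it, then compare m averaged over draws at that count.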